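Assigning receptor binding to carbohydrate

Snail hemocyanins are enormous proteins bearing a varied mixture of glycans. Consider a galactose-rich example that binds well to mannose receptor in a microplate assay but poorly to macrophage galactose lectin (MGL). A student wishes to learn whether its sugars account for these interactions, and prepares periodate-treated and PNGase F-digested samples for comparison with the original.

One oxidation can move two lectins in opposite directions. Periodate destroys exposed mannose ligands, whereas residues without adjacent free hydroxyls, including 3-substituted galactose, survive and may be uncovered. Predict a loss where strong binding relies on terminal sugars, and allow for a gain where binding is weak despite the sugar's presence. Here, oxidation should weaken mannose receptor binding and strengthen MGL binding, while digestion will probably leave MGL unaffected. Because this explanation remains tentative, check each receptor across a periodate series against mock-treated protein. Regard both preparations as still glycosylated.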